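Past a certain point, more effort buys less product. Adult lung organoids, tiny cultured tissues, develop strong markers of gas-exchanging cells when deprived of growth signals and given a differentiation drug. Yet for unknown reasons, they can become unhealthy and hard to separate into living cells.

Similarly, one way of enriching DNA sequences uses two successive pairing steps. Prolonging the first improves enrichment, but consumes the strands that the second needs, sometimes leaving nothing to amplify. Both procedures can overshoot, though they share no known mechanism.

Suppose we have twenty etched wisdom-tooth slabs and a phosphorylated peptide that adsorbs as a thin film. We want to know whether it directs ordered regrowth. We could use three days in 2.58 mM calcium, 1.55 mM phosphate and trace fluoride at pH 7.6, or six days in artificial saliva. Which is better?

The first option buys speed with driving force, and hard driving can cost us the very thing we want. Supersaturation is our harsh treatment, and aligned mineral is our usable harvest. That buffer can leave coated and uncoated enamel equally disordered, probably because mineral precipitates regardless of the surface. We could dismiss a good peptide.

Choose the saliva. The evidence is narrow, but effective coatings can build ordered rods there in about six days. Replace it daily, include uncoated and unmodified-peptide controls, and sample on days three and six. Check crystal alignment in cross-section and measure hardness before passing judgement.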